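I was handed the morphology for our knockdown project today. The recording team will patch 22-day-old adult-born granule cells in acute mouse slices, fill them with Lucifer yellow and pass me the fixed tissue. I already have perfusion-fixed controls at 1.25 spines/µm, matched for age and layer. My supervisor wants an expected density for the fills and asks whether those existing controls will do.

My first instinct is to guess high, given bright dye and the extra spines in sliced CA1. But those are unpatched neurons of another type. Young granule cells can come out nearly half as spiny after slicing and filling, perhaps through retraction, which no dye would fix.

I will pencil in 1.25 × 0.56 = 0.7 spines/µm. The factor is weakly established, so 0.5 to 0.95 would not surprise me, and our protocol could fall further out.

That rules out reusing the controls, since an inert knockdown could seem to remove almost half the spines. I need filled controls with the same time since slicing, filling duration and fixation. Dividing their mean by 1.25 will give me our own factor.

I will also image unpatched labeled neighbors. If they fall below perfused cells, I suspect slicing or fixation. If filled cells fall further, I suspect patching or filling.

I will keep the preparations separate and report knockdown over control, because that ratio should transfer better than raw densities.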